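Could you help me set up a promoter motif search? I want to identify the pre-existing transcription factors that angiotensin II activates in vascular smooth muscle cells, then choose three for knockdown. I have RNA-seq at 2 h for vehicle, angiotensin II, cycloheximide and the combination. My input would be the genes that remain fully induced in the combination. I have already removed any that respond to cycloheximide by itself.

A search on that list could credit pre-existing factors with motifs bound by newly made ones, sending you after the wrong knockdown targets. Genes that lose much of their induction at 1 h can recover by 2 h, probably through stress signalling and missing feedback repressors. They can pass your drug-only filter too, so rebuild the input first.

1. Find when each gene first rises, using angiotensin II for 0.5, 1, 2 and 4 h.
2. Repeat your four treatments at those onsets and a later time. This matters more than extra sequencing depth.
3. Where induction is significant, use unlogged normalized counts to calculate the loss, 1 − (combination − vehicle)/(angiotensin − vehicle). Recalculate with (combination − cycloheximide) as the numerator, and flag disagreements.
4. Keep genes whose loss stays under 20% from onset as your immediate early input.
5. Search second phase genes separately, both probable (20–80% early loss) and clear (over 80%, with no drug-only effect).

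Leave genes that are resistant at 2 h but untested earlier out of both sets. The cutoffs are conventions, so check that your leading motifs survive modest changes to them before ordering siRNAs.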